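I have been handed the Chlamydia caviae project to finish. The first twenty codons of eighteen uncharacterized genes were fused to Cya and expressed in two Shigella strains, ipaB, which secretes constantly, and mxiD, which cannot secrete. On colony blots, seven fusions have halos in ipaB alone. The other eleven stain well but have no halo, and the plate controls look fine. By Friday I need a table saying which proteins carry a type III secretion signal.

Those eleven have only been tested on plates, which can miss real secretion, so I cannot call them negative. I will grow all eleven in liquid in both strains and immunoblot pellets and concentrated supernatants. Each needs cAMP receptor protein confined to the pellet and IpaD released by ipaB. Because an abundant fusion can leave a meaningless trace, I will calculate (S/c)/(S/c + P) from unsaturated supernatant and pellet bands, where c is the supernatant-to-pellet ratio of culture volumes loaded. Only a clear, ipaB-specific share, judged beside known secreted and non-secreted fusions, earns "signal".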